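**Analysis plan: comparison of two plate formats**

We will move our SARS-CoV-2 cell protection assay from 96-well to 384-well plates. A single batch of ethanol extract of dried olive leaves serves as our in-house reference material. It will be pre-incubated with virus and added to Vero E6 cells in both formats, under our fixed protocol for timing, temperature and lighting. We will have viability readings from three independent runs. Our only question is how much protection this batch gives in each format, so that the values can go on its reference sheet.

**Rationale.** Protection by a leaf extract can mislead when it is used to choose material for isolating new antivirals. Traces of pheophorbide A, formed from chlorophyll, can account for the entire effect. Since that result varies among laboratories, discovery projects should try the pure compound in their own assay. Our reference sheet, however, will state only how much one batch protects under specified conditions. That value is correct whichever constituent produces it, so the ordinary dose-response analysis applies.

**Procedure.**

1. Prepare one dilution series per run and use it for both formats. Cover negligible to maximal protection, with triplicate wells and the same final solvent concentration throughout.
2. Place uninfected cell controls and untreated virus controls on every plate. Include extract without virus at each dose.
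3. Convert readings using the controls from the same plate: protection = (sample − virus control) / (cell control − virus control).
4. Examine the virus-free wells. Leave toxic doses out of the fit, and flag any dose at which the extract raises the viability signal on its own.
5. Average the replicate wells and fit a four-parameter logistic curve for each format in each run. Record the maximum protection and the concentration giving 50% protection. If the curve never reaches 50%, report that without extrapolating.
6. Treat the run as the unit of replication. Summarize the 50% concentrations as a geometric mean for each format.
7. Within each run, subtract the log concentration for 96 wells from that for 384 wells. Back-transform the mean difference and its 95% confidence interval to obtain the ratio between formats.

**Reporting.** Express concentrations as micrograms of dry extract per milliliter. Enter each format's values on the reference sheet, together with the batch number and protocol conditions, as the protection given by the whole extract.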